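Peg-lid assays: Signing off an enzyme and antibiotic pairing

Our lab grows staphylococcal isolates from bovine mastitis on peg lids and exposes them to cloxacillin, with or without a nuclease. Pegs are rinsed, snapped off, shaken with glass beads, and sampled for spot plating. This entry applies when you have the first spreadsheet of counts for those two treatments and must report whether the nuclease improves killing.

1. Withhold a negative verdict on equal or higher counts. Nuclease can break up aggregates that bead shaking leaves whole, so the same number of survivors yields more colonies.

2. Set up vehicle (V), nuclease (E), cloxacillin (A), and combination (C) pegs. An excess of E over V warns of dispersal.

3. Plate well contents and rinses, because lost cells can conceal that excess.

4. Always view the suspensions being plated. Their aggregation determines whether counts are comparable, making this the decisive check.

5. If aggregation differs, remove the antibiotic and briefly digest half of every sample. Require plateauing counts, matching particle sizes, and an unharmed dispersed control, because this procedure needs validating for our isolates.

6. Calculate (C − A) − (E − V) from mean log10 counts, with a confidence interval. Negative values support enhancement only if dispersal acts similarly with and without cloxacillin.

7. Stain extracellular DNA and image the biofilm's top, middle, and base, since digestion varies with depth.

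8. Record "no detectable extra killing" if counts tie at matched dispersion. For unchecked ties, state that recoverable CFU did not differ and masking remains possible.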